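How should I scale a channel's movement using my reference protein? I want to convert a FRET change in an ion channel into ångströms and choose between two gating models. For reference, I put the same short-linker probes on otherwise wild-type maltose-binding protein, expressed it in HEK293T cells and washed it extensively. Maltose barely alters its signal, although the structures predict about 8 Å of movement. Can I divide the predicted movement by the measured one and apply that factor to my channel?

Maltose-binding protein with an intact pocket can purify from HEK293T cells in its closed form, apparently carrying a cellular ligand that neither washing nor ion exchange removes. Rapid release of maltose does not guarantee release of that ligand. You may be comparing closed with closed, in which case your factor would greatly inflate the channel's movement and could select the wrong model.

Repair the reference first. Introduce W340A to loosen binding so that the protein can be obtained open. This shifts the maltose Kd from roughly 2 µM to 280 µM, so titrate the labeled mutant and choose the endpoint from occupancy = [L]/(Kd + [L]). Use about 10 mM, which fills 97% of sites, because 1 mM leaves over a fifth empty.

Next, prepare both a cleft-spanning pair and a pair behind the hinge. Maltose should increase transfer in the former and decrease it in the latter. For each state, record the fraction of donor fluorescence remaining after acceptor addition, and do the same for a construct with no acceptor site. Efficiency is one minus the first fraction divided by the second. Accept the sugar-free mutant as open only when the responses saturate at approximately the structural predictions.

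A modest shortfall may remain because probes sample a range of distances. Handle it by averaging 1/[1 + (r/R₀)⁶] over a Gaussian and adjusting the mean until the average equals your efficiency. Start with a full width at half maximum of 8 Å. Once the reference distances agree with the structures to within a few ångströms, analyze the channel that way too. The width is assumed, so see whether your preferred model survives values from 6 to 9 Å.

The carryover explanation rests on sparse evidence, and nobody should assume the ligand's identity. You can check it by comparing constructs: both wild-type pairs should sit at closed values while the mutants switch.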